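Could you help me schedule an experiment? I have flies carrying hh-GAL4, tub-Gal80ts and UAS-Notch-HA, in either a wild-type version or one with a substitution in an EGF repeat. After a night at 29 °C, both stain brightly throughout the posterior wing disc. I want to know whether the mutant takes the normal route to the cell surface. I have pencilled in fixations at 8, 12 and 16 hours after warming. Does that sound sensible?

Tagged Notch can be detectable just two hours after release from Gal80ts, in single, well-separated cells. It then lies in perinuclear endoplasmic reticulum (ER) puncta, so starting at eight hours would miss its first journey.

Give larvae two hours at 29 °C and fix some immediately. Return the rest to 18 °C and fix after one, two and four hours. Search the posterior compartment at high magnification through the full cell height. Confirm the starting location with Calnexin, then compare progress through Golgi to apical membrane. These timings rest on limited observations, so check your wild type first.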